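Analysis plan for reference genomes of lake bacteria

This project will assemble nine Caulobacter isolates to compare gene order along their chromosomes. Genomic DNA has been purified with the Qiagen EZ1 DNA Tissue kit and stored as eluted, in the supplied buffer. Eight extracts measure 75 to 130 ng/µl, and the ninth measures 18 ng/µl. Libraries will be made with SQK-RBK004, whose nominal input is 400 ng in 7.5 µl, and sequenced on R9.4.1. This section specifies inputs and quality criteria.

Inputs will be limited by eluate volume. EZ1 buffer reportedly impairs rapid library preparation beyond 2 µl per reaction, and normalising to 400 ng would exceed that for every sample.

Each of the eight stronger extracts will contribute 2 µl, made up to 7.5 µl with nuclease-free water. The resulting 150 to 260 ng exceeds the roughly 125 ng that can support chromosome closure, so these will not be cleaned.

The ninth would contribute only 36 ng. It will be concentrated with 1× AMPure beads, mixed by flicking, eluted in about 20 µl of water and measured again. Its input volume will be 400 divided by the new concentration, at most 7.5 µl, with water supplying any remainder.

The coverage target is at least 50× per barcode. Chromosomes left open by Flye will go to a second assembler, recognising that repeats also affect closure.

Support for the 2 µl threshold is thin. If intact DNA yields few reads, we will compare several eluate volumes with a bead-cleaned control under separate barcodes before raising any input.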